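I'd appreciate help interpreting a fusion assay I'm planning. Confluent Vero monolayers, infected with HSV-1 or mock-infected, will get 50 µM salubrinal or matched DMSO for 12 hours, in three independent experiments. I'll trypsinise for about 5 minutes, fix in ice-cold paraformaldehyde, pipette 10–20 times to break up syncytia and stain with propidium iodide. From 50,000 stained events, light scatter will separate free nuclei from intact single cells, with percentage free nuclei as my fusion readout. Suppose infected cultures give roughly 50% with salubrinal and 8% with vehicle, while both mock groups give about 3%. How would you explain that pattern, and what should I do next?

Let's start with what releases a nucleus. Large syncytia tear during harvesting, while single cells mostly survive, so free nuclei should track fusion.

Could we just be bursting unfused cells? Both mock groups give 3%, so handling and drug alone do little, and infection alone adds only five points. To explain 50%, drug and infection together would have to rupture nearly half the cells. Some extra fragility is possible, but that much is unlikely after brief trypsinisation and with fixation before pipetting.

Could syncytia resist breaking up? Some may, particularly once fixed, but we would then lose their nuclei from the count and underestimate fusion. That would blur the exact percentage without plausibly creating a sixfold increase.

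So our likeliest reading is that salubrinal strongly promotes infection-dependent fusion, with 50% serving as an index of its extent. Next, we should image parallel, unharvested monolayers with nuclear and junction stains, expecting large syncytia, then titrate the drug and vary its addition time. For mechanism, we can test dependence on the viral fusion machinery by blocking gB or gD after entry. Measuring eIF2α phosphorylation and adding ISRIB would then help show whether salubrinal's usual pathway is responsible.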